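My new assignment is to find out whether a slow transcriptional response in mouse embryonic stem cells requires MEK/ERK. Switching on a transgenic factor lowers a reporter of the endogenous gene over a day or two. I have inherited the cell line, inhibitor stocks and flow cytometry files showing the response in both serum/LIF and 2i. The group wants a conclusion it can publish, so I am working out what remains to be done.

Above all, I must test the response in serum/LIF with PD0325901 as the only inhibitor. The inherited files cannot settle this, because CHIR99021 in 2i causes ERK phosphorylation to resume about 8 hours after feeding, despite 1 µM PD and without any induction. PD alone holds it down. Nanog autorepression shows the risk, since it survives 2i yet is abolished by PD alone.

First, I will set up four serum/LIF arms: untreated, 1 µM PD, 3 µM CHIR, and the combination. If our routine 2i is serum-free, that goes in too. All get at least two passages to adapt.

Second, I need to see what ERK does here, as the timing comes from a single background and experience elsewhere is mixed. I will blot phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, continuing to the assay's end. An early sample alone would falsely reassure me. PD and 2i lysates belong on one membrane. Any rebound means titrating each drug with the other held constant.

Third, baselines shift with medium, so every arm gets matched induced and uninduced cultures in at least three biological replicates. I will start with 18 hours for a tamoxifen switch or 48 for doxycycline. After subtracting background from the medians, I will express repression as 1 − (induced/uninduced).

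Fourth, I will confirm induction everywhere, since a weak inducer or a low-expressing population could mimic a blocked response.

Finally, I will call it dependent if it fails under continuous suppression and persists where phosphorylation resumes, then cross-check without CHIR using 2 µM SU5402 or loss of Fgf4 or Fgfr2. Independence requires a response during suppression verified from start to finish.

CHIR's route to ERK is unknown, and blaming residual ERK for the 2i response would still be an inference. To test that, I can leave CHIR in, remove the rebound with more PD or an ERK inhibitor, and look for loss of repression.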